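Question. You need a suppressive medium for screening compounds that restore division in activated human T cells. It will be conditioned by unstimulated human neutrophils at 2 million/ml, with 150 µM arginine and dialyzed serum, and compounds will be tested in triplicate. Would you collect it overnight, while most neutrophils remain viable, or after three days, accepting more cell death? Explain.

Model answer. The options differ in how long the cells have to alter their medium. When a fast activity opposes a slow one, collecting sooner can reverse the net effect as well as change its size.

Here a small stimulatory factor appears within minutes, while arginase takes days to drain the arginine. Overnight medium would therefore enhance division, leaving the screen with nothing to rescue, and useful compounds would be missed.

I would take three days. Conditioning time determines the direction: up to 24 hours, stimulation wins despite high arginase activity, and suppression dominates only at about 48 to 72 hours. I would qualify each batch by confirming that proliferation falls below the activated medium control, and that adding 500 to 1,000 µM arginine restores it, probably to above control.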